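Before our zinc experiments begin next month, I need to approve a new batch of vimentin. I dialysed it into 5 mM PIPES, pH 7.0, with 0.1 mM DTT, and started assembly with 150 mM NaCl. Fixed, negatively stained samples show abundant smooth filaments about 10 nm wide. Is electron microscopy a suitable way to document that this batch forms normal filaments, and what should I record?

Electron microscopy is the right choice for this check. Grids become unreliable once vimentin is assembled with zinc, whose large bundles are better formed on a slide and viewed unwashed by light microscopy. You started assembly with NaCl, so the product is individual filaments, which negative staining displays well and ordinary optics cannot resolve. Photograph several grid squares at a calibrated magnification, measure filament widths, and note any aggregates. Record the assembly conditions with the images, and approve the batch if the filaments are consistently long, smooth and about 10 nm across.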